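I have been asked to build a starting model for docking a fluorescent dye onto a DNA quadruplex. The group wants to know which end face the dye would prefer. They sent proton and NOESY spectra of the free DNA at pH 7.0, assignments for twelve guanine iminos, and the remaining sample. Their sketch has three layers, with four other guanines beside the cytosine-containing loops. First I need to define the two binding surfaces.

Normally I would build from the assigned iminos, but that could omit the very face I need. Protonation exchange in capping C•C pairs can silence a fourth quartet at neutral pH, and cooling may not arrest it. Before docking, I will titrate their folded sample between pH 4.5 and 9.4, including 5.0 and 5.8, without reheating. The fullest spectrum gives the layer count as one conformer's Hoogsteen imino area over four one-proton areas. Precedent is slim, so I will add a layer only if the fingerprint and conformer ratios hold and cyclic H1–H8 NOEs confirm it.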